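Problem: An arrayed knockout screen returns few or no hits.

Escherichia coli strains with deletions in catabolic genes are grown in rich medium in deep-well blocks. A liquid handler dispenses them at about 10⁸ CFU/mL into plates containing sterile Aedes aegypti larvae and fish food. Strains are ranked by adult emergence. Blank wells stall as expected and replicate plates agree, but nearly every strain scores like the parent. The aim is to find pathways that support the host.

Likely cause: The dispensed biomass may be feeding the larvae. Cells raised in rich medium probably arrive with metabolites they would otherwise need to produce from the diet. Clean blanks do not exclude this, and extra plates or a looser hit threshold will not remove it.

Remedy: Add a dilution series to the dispensing protocol and rescreen, including the strains that looked normal.

1. Pellet and wash the cultures. Prepare every knockout and the isogenic parent at about 10³ and 10⁸ CFU/mL, and check the delivered doses by plating.
2. Pilot the parent at the low dose. If emergence is unreliable, step upwards to the lowest dependable dose.
3. Put both doses in the same run, with uninoculated wells, equal food and one sterile first instar per well. Begin with five independent runs, bearing in mind that a large library may need more.
4. Record adults, stalled larvae and deaths every day for 14 days.
5. Take viable counts from the water over time and from fourth instars, especially in low-dose wells. Normal colonisation at the high dose does not guarantee it at the low one.
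6. Fit the binomial mixed model `adult ~ strain * dose + (1 | replicate)`. Contrast each knockout with the parent at each dose, and correct for multiple testing.

Interpretation: Reduced emergence with parent-like counts marks a candidate metabolic contribution, and recovery at 10⁸ indicates that the original screen masked it. Verify candidates by complementation. Reduced emergence with reduced counts may reflect only a growth or colonisation defect. List a pathway as dispensable, for the stated dose and diet, only when the low-dose confidence interval excludes a meaningful loss.

Limits: Masking is documented only for fatty acid degradation in this host on fish food, and its mechanism is inferred. Comparing the two doses will show whether it extends to other genes in the library.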